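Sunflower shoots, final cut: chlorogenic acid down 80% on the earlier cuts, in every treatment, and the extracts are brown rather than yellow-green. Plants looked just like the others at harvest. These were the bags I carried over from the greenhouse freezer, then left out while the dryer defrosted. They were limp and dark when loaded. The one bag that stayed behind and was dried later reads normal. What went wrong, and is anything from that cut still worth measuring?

Those bags almost certainly thawed before drying. Freezing ruptures the cells, and on thawing polyphenol oxidase rapidly turns chlorogenic acid into brown products. The normal bag that stayed frozen points firmly to handling.

The loss can't be reversed or corrected for, because bags won't have oxidised equally. Exclude their chlorogenic acid, other phenolics and antioxidant capacity, and don't trust vitamin C, pigments, enzyme activities or sugars. Harvest weights still stand, and total nitrogen, minerals and approximate dry matter should be usable if no drip was lost.

The good bag is valid for its own treatment, but can't support a comparison. Report phenolics from the earlier cuts, explain the exclusion, and regrow if the final cut is essential.

Next time, leave the bags in the freezer until the condenser is cold and ready, carry them on dry ice, and load them frozen hard. Splitting each harvest between two dryer runs gives you a backup.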